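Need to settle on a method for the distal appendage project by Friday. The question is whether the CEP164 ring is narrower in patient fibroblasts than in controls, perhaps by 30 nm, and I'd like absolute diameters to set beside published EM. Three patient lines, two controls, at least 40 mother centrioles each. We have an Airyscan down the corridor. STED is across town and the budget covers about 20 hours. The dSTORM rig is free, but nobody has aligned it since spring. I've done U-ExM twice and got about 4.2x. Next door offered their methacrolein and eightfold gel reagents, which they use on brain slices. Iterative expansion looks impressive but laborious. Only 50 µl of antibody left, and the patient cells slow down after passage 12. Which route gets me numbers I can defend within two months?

Use U-ExM with the Airyscan. At 4.2x, your 30 nm difference becomes about 125 nm on a ring well over a micrometre wide, which is comfortably measurable by fitting. The eightfold tissue protocol would need validating on centrioles: in cultured cells, a methacrolein soak much beyond 7 to 10 minutes (0.1%, 37 °C) can leave them less expanded than their gel, so diameters read too small. Iterative expansion or reviving the dSTORM could consume your two months.

Freeze early-passage stocks now, and prepare three independent cultures per line at matched passages, with identical serum starvation for 24 to 48 hours. Include all five lines in every gel batch. Allow two weeks for a pilot, four for collection and two for analysis.

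Titrate the antibody on control gels, staining small pieces shrunk in PBS. At 1:250 in 250 µl, fifteen pieces use just 15 µl. Co-stain for tubulin, measure each gel's expansion factor, and mount on poly-lysine to prevent drift.

Take z-stacks of nearly end-on mother centrioles, fix your tilt limit beforehand, and fit a circle through the CEP164 peaks while blinded to genotype. Record barrel diameter too, since a smaller ring around an unchanged barrel argues strongly against an expansion artefact. Your biological sample size is three versus two, so show each line and report the difference with a confidence interval based on lines. Variation between donors is likelier to limit you than resolution.

For absolute diameters, divide by each gel's factor and check control barrel widths against EM using the same landmarks. Report the result as the CEP164 labelling diameter, because the epitope need not sit at the appendage tip seen in EM.

Spend about ten STED hours on unexpanded cells from one control and one patient line as an independent check, reserving 10 µl of antibody. Expect a modest offset, since antibody size matters more without expansion. If CEP164 stains poorly in gels by the end of week two, make STED the main method and use all 20 hours there.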